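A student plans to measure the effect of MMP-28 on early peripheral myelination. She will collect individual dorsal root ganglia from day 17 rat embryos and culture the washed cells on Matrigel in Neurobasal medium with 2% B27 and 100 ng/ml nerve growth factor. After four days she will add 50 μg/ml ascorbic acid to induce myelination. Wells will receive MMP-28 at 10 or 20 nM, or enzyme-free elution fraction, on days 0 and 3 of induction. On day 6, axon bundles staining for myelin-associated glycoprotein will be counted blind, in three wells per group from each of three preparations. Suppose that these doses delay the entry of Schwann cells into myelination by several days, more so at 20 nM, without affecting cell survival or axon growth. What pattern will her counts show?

Let's follow a Schwann cell through this. It arrives with the embryonic ganglion cells, settles on Matrigel, and spends four days multiplying and lining up along growing axons. Ascorbate then lets it assemble a basal lamina and begin ensheathment. MMP-28 arrives at that same moment, so we catch the cell before it has committed.

Will the control cells have got far enough by day 6? If they had not, we would be comparing zeros. Compact myelin would still be sparse, but myelin-associated glycoprotein appears early in wrapping, so we should have positive bundles to count. Day 6 is also early enough that delayed cells are unlikely to have caught up.

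Could our cell escape as the enzyme decays between doses? Some activity may fade, but we replenish it on day 3, and we are supposing that these doses produce a delay of several days. That is a large share of a six-day window.

So we expect the most positive bundles with the enzyme-free fraction, fewer at 10 nM and the fewest at 20 nM, possibly close to none, with cell survival and axon growth unchanged. A later count would be needed to show that the treated cultures eventually catch up.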